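# Test CyaA at both ends of a candidate type IV effector

To test whether a bacterial protein enters host cells, you can fuse it to the adenylate cyclase CyaA and measure cAMP after infection. When *Brucella abortus* infects J774.A1 macrophage-like cells, the reporter's position changes this signal at 4 hours. BtpA gives an efficient delivery signal only with CyaA at its C-terminus, whereas that placement reduces the signal from BtpB, although both have a TIR domain. The signal from each protein's better fusion clearly falls in a type IV secretion mutant.

Tagging only the N-terminus to spare a presumed C-terminal secretion signal can therefore miss or under-read a substrate, as can copying a related protein's design. Tag position may alter delivery itself, but this has not been shown. The poorer fusion could instead be less abundant, partly degraded or less active. Testing both ends helps either way.

## Procedure

1. Build CyaA–candidate and candidate–CyaA in the same backbone. The constitutive bcsp31 promoter is a workable choice.
2. Put each fusion into wild type and a secretion mutant such as virB10, and confirm expression by anti-CyaA Western blot.
3. Include uninfected cells, CyaA alone and a known substrate such as BPE123–CyaA.
4. As workable starting conditions, infect 10^5 cells per well in 96-well plates at 250 bacteria per cell. After 4 hours, wash gently five times with PBS, lyse, and measure cAMP by immunoassay.
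5. Set background from your negative controls. A cutoff of 1,500–2,000 fmol/ml is only a setup-specific guide.
6. Judge each orientation separately. A signal above background that clearly falls in the mutant supports secretion-dependent delivery, while one that persists does not. A negative from one orientation is inconclusive, even if the fusion is expressed.

If both orientations are negative while controls work, check fusion quality by blot and calmodulin-stimulated cyclase activity in bacterial lysate. Repair and retest scarce, clipped or inactive fusions. If both are intact and active, report "translocation not detected" at that time point. If you cannot check, record the result as inconclusive.

## Scope

The orientation effect is known for these two proteins. Whether it extends to other effectors, other secretion systems or later time points is not established.

Use a single orientation when it already gives a secretion-dependent signal for that particular protein. Otherwise, build both.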